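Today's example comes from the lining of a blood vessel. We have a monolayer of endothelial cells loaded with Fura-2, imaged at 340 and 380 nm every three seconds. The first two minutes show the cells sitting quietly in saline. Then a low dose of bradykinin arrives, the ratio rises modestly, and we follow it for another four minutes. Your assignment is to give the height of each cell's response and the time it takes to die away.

Use those first two minutes to predict the resting ratio for all six, and divide that trend out before you measure. You may have learned that a ratiometric dye takes care of fading, but that holds only when both signals lose the same fraction per second. Fura-2's signals may not. With a modest response, even gentle drift can shift the recovery time by a tenth or more, and subtracting a fixed baseline leaves that error in place.

Average the background-subtracted ratio over the monolayer and fit D(t) = a·exp(−bt) to the forty frames before bradykinin. Let the curve rise or fall. Resist adding the last frames to steady it, because calcium may still be entering these cells, and you would flatten real biology.

For each cell's ratio R, compute R(t)·D(0)/D(t) and subtract the corrected pre-stimulus mean. Measure the height A at the peak time tp, and get the decay time τ by fitting A·exp[−(t − tp)/τ].

Finally, look at cells that ignored the bradykinin. If their corrected traces slope, your prediction needs another look.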